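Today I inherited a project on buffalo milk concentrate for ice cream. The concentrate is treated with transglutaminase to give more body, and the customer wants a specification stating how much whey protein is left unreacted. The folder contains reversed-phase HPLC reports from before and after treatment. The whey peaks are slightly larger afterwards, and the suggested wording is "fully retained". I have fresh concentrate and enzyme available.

Measure the whey monomers by non-reducing SDS-PAGE before signing this specification. That is my recommendation, because the enzyme cannot make extra whey protein. If the increase exceeds repeatability, something else is contributing to those peaks, most likely cross-linked products, and it could be covering a real decline. Even unchanged areas would not reassure me. I am reasoning from cow milk here, so our own material must show how much this matters for buffalo.

I will dose the concentrate at 0, 1, 2 and 3 U/g protein, adding our production dose if it differs, and keep incubation and inactivation identical. An unheated sample will expose heat effects. Then I will load equal amounts on a 4–20% gel with milk protein standards and look for whey bands that weaken with dose.

The figure for the customer is treated monomer divided by heated, enzyme-free monomer, both from calibrated densitometry. It will carry no claim about native folding. "Fully retained" stays out unless this independent measurement supports it with enough precision.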